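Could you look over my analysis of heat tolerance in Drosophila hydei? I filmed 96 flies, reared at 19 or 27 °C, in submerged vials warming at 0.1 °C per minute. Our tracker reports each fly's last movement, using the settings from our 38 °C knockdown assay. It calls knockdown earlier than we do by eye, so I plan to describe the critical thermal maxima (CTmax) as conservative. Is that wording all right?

Drop "conservative", because your ramp values are more likely too high. A noise threshold hides faint twitches, which explains your early knockdown times. During a long ramp, however, bubbles or flicker may exceed that threshold, and one detection after coma becomes the endpoint. The temperature error is ramp rate times timing error, so a bubble 20 minutes late would add 2 °C.

The evidence for this reversal is narrow and its cause is inferred, so establish the direction on your own rig.

1. Film dead flies through the entire ramp and take the threshold from their maximum signal.
2. Sum activity in 15-second bins, subtract the threshold calculated for those bins, and set negatives to zero.
3. Plot activity against measured temperature, and watch any endpoint lying well beyond the collapse.
4. Hand-score some flies from both rearing temperatures. Calculate automated minus manual CTmax, and test for a method effect and a method-by-rearing interaction.
5. Compare last midline crossings and total distance, which may reveal rearing effects that last movement misses.

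Until then, call the values relative and possibly overestimated.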